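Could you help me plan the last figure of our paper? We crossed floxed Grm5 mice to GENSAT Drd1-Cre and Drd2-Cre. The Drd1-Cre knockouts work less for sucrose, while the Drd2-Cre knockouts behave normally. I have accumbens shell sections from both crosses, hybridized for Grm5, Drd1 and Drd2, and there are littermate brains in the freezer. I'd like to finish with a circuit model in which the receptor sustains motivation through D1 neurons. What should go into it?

First measure how much Grm5 remains in the D2 neurons of your Drd1-Cre mice, against D2 neurons from Cre-negative littermates. Your model assumes those cells are spared, but this driver can remove a floxed gene's mRNA from most shell D2 neurons too. Low adult receptor co-expression is no safeguard, because deletion records every past episode of Cre activity.

1. Hybridize Cre-negative, conditional and, if obtainable, germline-null sections in one batch, co-labeling Drd1 and Drd2. Neighboring D2 cells cannot serve as your normal reference.

2. Get the probe's exact boundaries. A probe aimed at a short deletion may reach retained exons and bind truncated transcripts. Look for those by RT-PCR across the deletion.

3. Set intensity and dot-count thresholds on the control and null sections, then score blind. If one dot counts, about a fifth of null cells can appear positive.

4. For each cell type, calculate retention from the positive fractions as (conditional − null) / (control − null). Selective deletion gives nearly zero in targeted cells and nearly 100% in the others. Do this for both crosses. Without a null, report that residual signal cannot be cleanly separated from background.

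5. Draw the model that the result allows. If D2 neurons keep the transcript, your D1 interpretation is supported. If both populations lose it, show both as affected. Normal behavior in a validated Drd2-Cre knockout argues that D2 loss is insufficient, but reduced motivation could still require combined loss. To test that, delete Grm5 only in adult D1 neurons and validate it in the same way.

The evidence for this spread is narrow and rests on mRNA alone. Developmental recombination and indirect downregulation are both possible, and your allele may prove selective. Those frozen littermates will let you find out.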